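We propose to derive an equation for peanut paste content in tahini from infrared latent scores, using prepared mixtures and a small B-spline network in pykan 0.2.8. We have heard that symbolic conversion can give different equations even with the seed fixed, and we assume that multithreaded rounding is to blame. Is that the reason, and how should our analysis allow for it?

**Expected behaviour.** The network's R² will reproduce, while equations from identical runs may score alike at one seed and range from excellent to useless at another. The cause is unsettled: conversion may magnify minute floating-point differences, or some random state may be escaping control. Using a single thread does not help, so we will not rely on it.

**Runs.** We will use ten seeds and make about six runs at each of three, among them the publication seed. Each conversion will follow a pass of the full calibration set and precede a 200-step refit of the constants without the sparsity penalty. Every equation will be filed immediately. Where repeats disagree, we will first try converting from one checkpoint after resetting every random generator.

**Evaluation.** Validation mixtures will provide R² and fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², where e and n denote equation and network predictions. Fidelity below 0.5 will count as failure. We will present spreads and failure counts separately within and across seeds.

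**Selection.** Whatever the cause, we will choose a filed equation on both validation measures, then unseal the test set and publish that exact equation.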